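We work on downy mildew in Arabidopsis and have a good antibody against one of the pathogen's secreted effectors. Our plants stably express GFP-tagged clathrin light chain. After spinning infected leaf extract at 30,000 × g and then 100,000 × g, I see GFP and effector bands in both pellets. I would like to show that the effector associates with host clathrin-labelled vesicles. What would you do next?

Put the 30,000 × g pellet first. Resuspend it without detergent and immunopurify on anti-GFP beads. Although free coated vesicles sediment at higher speed, plants retain clathrin on larger endosomes, probably explaining why slower pellets can yield more associated effector. Your crude bands cannot show whether the proteins share a compartment.

This preference comes from limited work on Phytophthora in Nicotiana, so check it in your system. Capture the faster pellet separately, load eluates from equal tissue, and compare effector alone and divided by captured GFP. Continue with whichever fraction performs better.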